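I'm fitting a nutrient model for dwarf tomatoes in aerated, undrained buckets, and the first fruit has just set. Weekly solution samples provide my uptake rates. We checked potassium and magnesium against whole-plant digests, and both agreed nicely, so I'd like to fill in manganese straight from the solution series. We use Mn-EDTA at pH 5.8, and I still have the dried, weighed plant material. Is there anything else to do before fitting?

Your check covered potassium and magnesium, which can balance while manganese does not. Even with EDTA at pH 5.8, the plants may lack over half of the depleted Mn, or none of it, and the fraction can shift around fruiting.

Measure Mn in your stored young and mature leaves, stems, fruit and roots. Multiply each concentration by that tissue's dry mass and fit the model to the sum. Give the root compartment only what you measure there. For dates without tissue, enter depletion as an upper bound, without any fixed adjustment.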